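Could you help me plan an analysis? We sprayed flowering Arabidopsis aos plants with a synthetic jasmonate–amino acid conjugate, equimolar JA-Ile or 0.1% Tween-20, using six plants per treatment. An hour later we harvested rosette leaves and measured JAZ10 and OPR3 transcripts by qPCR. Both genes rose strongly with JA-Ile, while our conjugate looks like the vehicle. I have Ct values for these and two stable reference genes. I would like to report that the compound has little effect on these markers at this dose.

Your readout comes from leaves, and those leaves responded to sprayed JA-Ile. You can therefore analyze the experiment in the ordinary way.

Conjugate sprays give misleading negatives when the endpoint is restored male fertility. There, even JA-Ile essentially fails, apparently because too little reaches the anthers inside closed buds at the right stage. Your measurement does not depend on reaching anthers, and your matched control shows that an active conjugate registers.

1. For each plant, subtract the mean reference Ct from the target Ct to obtain ΔCt.
2. Subtract the mean vehicle ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.
3. Compare treatments on the ΔCt scale, with plants as replicates, and give confidence intervals so that readers can see how much induction you have excluded.

If the intervals support it, report little or no induction in leaves at this dose and time. Either lower activity or lower uptake could explain the difference from JA-Ile, and your proposed wording allows for both.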